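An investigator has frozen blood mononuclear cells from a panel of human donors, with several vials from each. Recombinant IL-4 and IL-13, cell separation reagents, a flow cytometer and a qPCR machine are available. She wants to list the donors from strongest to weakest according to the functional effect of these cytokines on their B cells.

**Question 1. What is the usual approach, and where does it fail?**

Most people would measure pSTAT6 within half an hour of stimulation. However, donors differ in their expression of IL-13Rα1-LOR1a, a receptor with a shortened tail that allows STAT6 phosphorylation while inhibiting later responses through the normal receptor. Equal early signals can thus lead to very unequal outcomes. Greater precision is unlikely to help, and surface staining does not separate the isoforms.

**Question 2. How should she produce the list?**

She should base it on how much CD23 the cytokine induces.

1. Try several doses at 24 and 48 hours on a few donors, particularly for IL-4.
2. Thaw the panel and enrich B cells by negative selection.
3. Set up parallel wells with and without cytokine, using 20 ng/mL for 24 hours unless the pilot suggests otherwise.
4. Take a separate aliquot at 30 minutes for pSTAT6, the secondary measurement.
5. At harvest, collect RNA and stain for viability, CD19 and CD23.
6. Among live B cells, subtract the untreated well's CD23-positive percentage from the treated well's, and sort donors by the result. Freshly isolated cells are unsuitable controls because their variable CD23 falls rapidly in culture.
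7. If positivity nears 100%, use less cytokine or compare background-subtracted median fluorescence.

Germline IgE transcription is a poor substitute, since IL-13 alone may not induce it in primary B cells.

**Question 3. How should she check and interpret it?**

She should rerun both ends of the list from new vials and graph induction against pSTAT6. Phosphorylation without CD23 suggests a downstream defect, while loss of both may reflect unhealthy cells. For discordant donors, isoform-specific RT-qPCR gives the truncated-to-full-length ratio. She should use the harvest RNA, as that ratio drifts in culture.

The supporting donor evidence is modest and confined to IL-13. IL-4 also uses the common gamma chain receptor, so her graph may show less disagreement for it. The score is not an established predictor of allergy or IgE secretion.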